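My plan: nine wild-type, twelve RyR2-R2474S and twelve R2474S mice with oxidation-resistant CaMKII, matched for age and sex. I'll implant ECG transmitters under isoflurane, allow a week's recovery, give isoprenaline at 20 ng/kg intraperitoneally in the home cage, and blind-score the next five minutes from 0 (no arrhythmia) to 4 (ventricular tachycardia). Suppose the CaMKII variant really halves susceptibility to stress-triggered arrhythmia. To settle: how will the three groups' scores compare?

I'll start with what each step does to the heart. Isoflurane and surgery disturb rhythm and autonomic tone, but a week's recovery should leave little effect, and all groups share it.

The isoprenaline dose worries me much more. At 20 ng/kg, a 25 g mouse receives 0.5 ng, or about 2 picomoles. Even instant distribution through body water would give only roughly 0.1 nM, and peritoneal absorption and rapid metabolism will reduce that. Arrhythmia challenges commonly use around 0.1 to 2 mg/kg, thousands of times more. Such a dilute catecholamine solution may also oxidise before injection. R2474S channels leak more readily, but they still need substantial adrenergic drive to trigger arrhythmia, and there is no exercise here to supply it.

Could handling provide the trigger instead? Restraint and a needle release endogenous catecholamines, probably outweighing this dose, and may provoke ectopic beats in a few mutants. But I doubt that brief, variable surge would produce enough events to reveal a halving with twelve mice per group.

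I therefore expect scores mostly at 0 or 1 in all three groups, perhaps slightly higher in the mutants, with no clear separation between R2474S and double mutants despite real protection. I'd check the dose units, then pilot fresh isoprenaline at around 1 to 2 mg/kg, or exercise plus a catecholamine. Before comparing genotypes, I'd confirm a sustained heart rate rise and reliable, submaximal arrhythmia in R2474S mice.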